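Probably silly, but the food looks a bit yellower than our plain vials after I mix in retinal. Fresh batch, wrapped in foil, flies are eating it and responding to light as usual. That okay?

Yes, that's normal. All-trans retinal is itself yellow to orange, so supplemented food often looks yellower than plain food, especially with a pale recipe. With a fresh batch, foil around the vials and flies feeding and responding as usual, you can carry on as you are.

The tint is even a handy mixing check, since an even colour without streaks suggests the retinal is well distributed. It won't reliably tell you how much is still active, though, so go by the preparation date and the flies' light response as the batch ages.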